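When planning single-molecule motility with full-length myosin X, it is natural to predict almost no runs. Its isolated coiled-coil has a dimerization Kd of about 0.6 µM, implying roughly 2% dimer at 7 nM. One might guess that dimers fall apart quickly on dilution, and the motor is known to autoinhibit. Yet full-length human myosin X, freshly diluted from about 10 µM to 7 nM, moves processively without added cargo, activating lipid or a leucine zipper. It gives enough runs to measure speed, run length and steps on both single actin filaments and fascin bundles. On bundles, it moves about twice as fast and more than twice as far.

One possible explanation is that dimers form in the concentrated stock and survive dilution long enough to be imaged. This isn't established, and the small equilibrium dimer fraction might itself supply the runs.

The following procedure works.

1. Use full-length protein with a monomeric N-terminal mWasabi tag, co-expressed with calmodulin in the baculovirus system.
2. Keep the stock at about 10 µM, and dilute it to 7 nM in motility buffer containing 0.5 µM calmodulin immediately before loading the chamber.
3. Image by TIRF at 30 °C in 50 mM KCl at pH 7.0. Use 1 mM ATP for runs, or 2 µM ATP to resolve steps. At 1 mM ATP, expect runs lasting a few seconds and averaging about 2 µm on bundles or just under 1 µm on single filaments.

To learn whether timing matters, compare a fresh dilution with one left for 30–60 minutes, using BSA-containing buffer and low-binding tubes for both. Count runs per micrometre of actin per minute in unbleached fields.

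Don't assume the same result with weaker stocks, longer delays, physiological salt, other tags or tail-less constructs. Whether it extends to other weakly dimerizing motors, such as myosins VI and VII, isn't established.

A forced dimer remains reasonable if you need a truncated motor, or if your protein is active in gliding assays but gives no runs. Myosin X residues 1–938, followed by a flexible 19-residue linker and a leucine zipper, work well. This construct closely matches full-length speed and run length on bundles and takes similar steps on both tracks, although speed and run length agree less closely on single filaments.

Do not rule out full-length myosin X on the strength of a micromolar Kd, a guessed off-rate or autoinhibition. Try the full-length protein first.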